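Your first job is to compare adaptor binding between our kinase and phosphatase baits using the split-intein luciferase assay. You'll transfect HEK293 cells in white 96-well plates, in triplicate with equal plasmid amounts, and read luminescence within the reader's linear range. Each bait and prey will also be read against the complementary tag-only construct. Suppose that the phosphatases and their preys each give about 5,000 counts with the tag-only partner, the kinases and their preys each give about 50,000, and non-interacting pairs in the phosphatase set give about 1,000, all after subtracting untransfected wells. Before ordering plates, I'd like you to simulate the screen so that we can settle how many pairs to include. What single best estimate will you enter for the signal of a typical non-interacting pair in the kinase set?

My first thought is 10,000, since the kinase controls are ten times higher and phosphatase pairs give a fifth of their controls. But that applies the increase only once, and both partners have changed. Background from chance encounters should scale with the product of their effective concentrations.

Applied directly to the control readings, that rule predicts 100,000. It also makes a testable claim, that a negative pair's signal divided by the product of its controls stays constant as expression rises. I know that ratio only for the phosphatase set, and would be carrying it across a hundredfold change in the product without a second observation. An ideal encounter rate need not describe the luciferase that accumulates in transfected cells.

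That is a reason to check the rule, but it doesn't tell me whether it fails or by how much. It took experimental measurement to find that the ratio drifts downward, roughly halving for every tenfold increase in the product. Across this gap it would fall four- to fivefold, bringing the prediction down to a little over 20,000.

I will enter 20,000 counts above untransfected background, with moderate confidence, since that behaviour has been characterized in few settings. The first experiment should include about 48 pairs unlikely to interact, covering the full range of control products, which takes 144 wells in triplicate. A log-log fit to those negatives will show whether our background flattens similarly, and will supply the baseline against which both bait families are judged.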